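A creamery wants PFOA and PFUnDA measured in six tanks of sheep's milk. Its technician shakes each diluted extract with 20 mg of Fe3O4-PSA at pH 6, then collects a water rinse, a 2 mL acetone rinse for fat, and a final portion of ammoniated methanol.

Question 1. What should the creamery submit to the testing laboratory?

Submit the acetone rinse in fluoropolymer-free containers, such as unlined polypropylene. Half a minute in acetone can elute these acids from the particles.

Question 2. Would a negative result from the ammoniated methanol clear the milk?

It would not. Weak anion-exchange cartridges retain PFAS until base is applied, but here most have probably already left with the fat.

Question 3. How certain is this distribution?

It is an inference from sparse evidence. Verify it by measuring all three fractions from spiked control milk, introducing labelled standards only after elution so that losses remain visible.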